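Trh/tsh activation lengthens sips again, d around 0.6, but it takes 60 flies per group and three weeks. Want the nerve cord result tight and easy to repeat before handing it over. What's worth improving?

I'd tighten the nerve cord claim first. The Trh/tsh flip-out can also label a few brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. The SEL cells sit where sugar-responsive neurons do, so they might lengthen sips, though that's untested.

Stain several brains and cords of the exact genotype, with anti-serotonin, and count labelled cells in both clusters. If they're present, hand this over as a combined cord, SEL and PLP effect. Then activate SEL selectively, or remove the brain expression and retest, crediting the cord only if the effect survives with the brain verifiably clear. Trh-Gal4 plus tsh-Gal80 is a useful comparison but can't settle this, since a few brain cells can act oppositely to the whole population. Include no-retinal and empty-driver controls under the same light.

Next, cut variance. At d = 0.6, 60 flies per group gives about 90% power and 45 gives 80%, so the numbers fit the effect. Reaching 0.8 would give 80% with 26.

The existing runs should show where the noise is, using median sip duration per fly, split by day and arena. Day differences would point to hunger, my likeliest culprit, so fix sex, age, starvation time and testing hour. Arena differences would mean equalising light and food volume. If it's mostly between flies, try counterbalanced light-on and light-off blocks, provided the effect reverses quickly. One pilot with three light intensities and weaker sucrose could also widen the gap.

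Much of the three weeks is fly development, so a stable effector stock and weekly crosses will save more time than trimming numbers.

If the effect stays at 0.6, keep 60 per group, spread over three days. The handover then needs a one-page protocol, a frozen analysis script and one blinded run by your successor while you're still around.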